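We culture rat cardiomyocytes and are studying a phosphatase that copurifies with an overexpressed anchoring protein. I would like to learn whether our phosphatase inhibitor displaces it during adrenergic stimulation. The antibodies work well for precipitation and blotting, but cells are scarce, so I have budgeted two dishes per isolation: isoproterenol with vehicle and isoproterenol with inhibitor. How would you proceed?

Spend your first cells on isoproterenol alone. The agonist might eject the phosphatase, and an inhibitor that interrupts ejection would leave more attached than vehicle does. Two stimulated dishes could not distinguish that from stronger basal association.

Using a buffer that retains the basal complex, lyse at 0, 1, 5 and 10 minutes and pick a point where binding has settled. Then budget four dishes from each of at least three isolations, adding unstimulated counterparts to your original two. Differences established before lysis can outlast a long antibody incubation.

Quantify phosphatase relative to precipitated anchor, with basal vehicle defined as 1. Subtract each treatment's basal value from its stimulated value. Total ejection scores roughly −1, and complete protection scores roughly 0. If the agonist instead recruits phosphatase, or the drug lowers basal binding, this explanation does not apply.

Protection is only a possibility for your proteins. Before claiming it, check survival, expression, other partners and the cAMP response, then try a structurally different inhibitor and the endogenous anchor.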